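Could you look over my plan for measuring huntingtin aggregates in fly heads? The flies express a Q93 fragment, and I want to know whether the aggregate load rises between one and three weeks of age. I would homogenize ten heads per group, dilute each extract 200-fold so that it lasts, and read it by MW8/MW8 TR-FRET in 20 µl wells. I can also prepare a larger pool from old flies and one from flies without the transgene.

That dilution could hide your aggregates. Recombinant huntingtin(1–97)-Q46 aggregates read blank in this assay below roughly 40 nM monomer equivalents and need several hundred nanomolar to 1 µM. The limit for tissue is unknown, so titrate both pools twofold from undiluted, in replicate, with 3.3 ng MW8-terbium and 33 ng MW8-d2 per well. Set the threshold at the blank mean plus three standard deviations. If ten heads can supply a dose high in the proportional range, well above threshold and control extract, use it. Otherwise, use washed electrochemiluminescence (MSD), which is over a thousandfold more sensitive for the recombinant aggregates.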